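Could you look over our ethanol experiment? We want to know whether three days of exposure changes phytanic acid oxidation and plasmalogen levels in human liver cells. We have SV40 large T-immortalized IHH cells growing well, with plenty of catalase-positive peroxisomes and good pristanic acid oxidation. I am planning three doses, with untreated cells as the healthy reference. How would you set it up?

People usually accept catalase and β-oxidation as proof of healthy peroxisomes, but both miss IHH's lack of PEX7. Without this receptor, PTS2-targeted enzymes remain cytosolic, so both your endpoints start markedly low.

Run phytanic acid oxidation in HepG2 and plasmalogens in control skin fibroblasts. HepG2 sometimes contains very little plasmalogen, so assay yours against fibroblasts before using it for both.

Also stain thiolase (PTS2) alongside catalase (PTS1). If only catalase forms puncta, PTS2 import has failed. The defect is established in one IHH stock, but assume it until yours passes.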